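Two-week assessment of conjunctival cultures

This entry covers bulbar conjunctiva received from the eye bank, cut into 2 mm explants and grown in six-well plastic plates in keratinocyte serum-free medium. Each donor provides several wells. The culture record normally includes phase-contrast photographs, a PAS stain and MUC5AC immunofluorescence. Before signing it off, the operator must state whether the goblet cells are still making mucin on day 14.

1. Freeze RNA and protein from fresh donor epithelium, because losses begin early.
2. Harvest outgrowths without explants on days 7 and 14 to reveal trends.
3. Compare MUC5AC mRNA and full-size protein (about 500 kDa upward) with the fresh sample, because staining and release can outlast both.
4. Assay stored and secreted mucin per unit protein, with equal collection times, since both may dwindle.
5. Sign off only if all four measures hold up, setting tolerances from sister wells because validated cutoffs are lacking. Fail stained cultures without transcript, provided PCR controls amplify.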